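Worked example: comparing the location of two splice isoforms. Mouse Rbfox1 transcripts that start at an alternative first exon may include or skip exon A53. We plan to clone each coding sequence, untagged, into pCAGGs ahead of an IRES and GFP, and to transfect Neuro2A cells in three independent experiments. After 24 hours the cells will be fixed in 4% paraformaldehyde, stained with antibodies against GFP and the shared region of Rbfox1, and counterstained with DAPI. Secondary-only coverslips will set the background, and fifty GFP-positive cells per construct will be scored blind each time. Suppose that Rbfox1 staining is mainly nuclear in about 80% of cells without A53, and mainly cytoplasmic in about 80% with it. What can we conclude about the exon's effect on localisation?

Since your constructs are untagged, the antibody will also see any Rbfox1 that Neuro2A cells make themselves. To mislead you, that signal would have to rival the introduced protein and differ between constructs. This is unlikely, because pCAGGs drives strong expression, undifferentiated Neuro2A cells have little Rbfox1, and both constructs share the same background. A common endogenous signal would tend to blur the difference, and would not create opposite patterns. Secondary-only coverslips cannot show it, but the GFP-negative neighbours on each coverslip will.

Strong expression could also saturate nuclear transport, but that would hardly explain a reversal between constructs in the same vector. The result also makes molecular sense, because including the 53-nucleotide exon shifts the reading frame and replaces the C-terminus that carries the nuclear localisation signal. With an IRES, GFP is a separate protein and cannot pull Rbfox1 anywhere.

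You can conclude that including A53 shifts this Rbfox1 isoform from mainly nuclear to mainly cytoplasmic when it is expressed in Neuro2A cells. Loss of the C-terminal localisation signal is the likely explanation, although this experiment establishes the exon's effect without directly testing that mechanism.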